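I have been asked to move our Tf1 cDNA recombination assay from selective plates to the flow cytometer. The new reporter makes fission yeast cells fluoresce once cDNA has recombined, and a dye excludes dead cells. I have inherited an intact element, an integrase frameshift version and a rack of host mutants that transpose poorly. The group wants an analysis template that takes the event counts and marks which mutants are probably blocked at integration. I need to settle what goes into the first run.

The reference matters more than any instrument setting. Integrase protein promotes recombination even when it cannot catalyze integration, and counting by fluorescence won't change that. My host mutants carry intact integrase, whereas the frameshift removes it. I expect catalytically dead integrase to give about two-thirds of wild type and the frameshift a little under half, so matching the frameshift means falling roughly a third short.

1. I will build several active-site substitutions in the new reporter and confirm that they abolish integration while leaving protein levels normal.

2. I will grow these in replicate liquid cultures beside wild type, the frameshift and the host mutants. For each, I will divide fluorescent live cells by total live cells and normalize to wild type.

3. The mean of the active-site mutants will be my baseline, B. The cutoff goes slightly below it, according to the spread among alleles and replicates. If B were 0.67, then 0.60 might serve, but this reporter needs its own measurement.

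4. The template will report R/B, where R is a mutant's normalized recombination. If R is under the cutoff, I will suspect expression, reverse transcription, nuclear import or recombination itself. Integration could be impaired too, especially if transposition drops much further.

5. I will quantify Gag and integrase in every candidate, including those that pass, and set aside any reduced twofold or more.

6. I will put the frameshift element into the remaining hosts. If their extra signal comes from integrase, it should drop to the frameshift level of a normal host. I will also measure mature cDNA by DNA blot, though that cannot show nuclear delivery.

The expected baseline rests on only a few Tf1 alleles, and recombination may not track nuclear cDNA proportionally. I will treat R/B as approximate and label the final column "late-step candidate."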